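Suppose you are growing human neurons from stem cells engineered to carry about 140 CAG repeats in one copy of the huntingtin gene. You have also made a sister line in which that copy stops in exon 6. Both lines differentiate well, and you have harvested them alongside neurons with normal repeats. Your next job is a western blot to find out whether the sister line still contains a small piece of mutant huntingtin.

Choose mEM48 as your antibody, beginning at 1:50. You may know it as an aggregate stain, but on blots it also detects soluble exon 1-sized huntingtin. The tempting alternative, 1C2, binds expanded polyglutamine, yet it can leave you with a blank lane when this fragment is expressed at natural levels.

Next, choose nitrocellulose, because the fragment can go missing on PVDF. Sonicate your cells in RIPA with protease inhibitors, run whole lysate on a Tris-glycine gradient, and transfer the stack as well, since any aggregates lodge there.

Now, where do you look? Start around 50 kDa. Your gene may encode six exons while the only visible product is the size of the first, so the band cannot tell you where the allele stops. Switch to Tris-acetate and its apparent mass can double. That is why you load an exon 1 control with a matching repeat, along with your normal-repeat neurons.

Remember that we are borrowing from mouse brain, where laboratories do not all agree. Try both antibodies and membranes on your neurons before believing a negative.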